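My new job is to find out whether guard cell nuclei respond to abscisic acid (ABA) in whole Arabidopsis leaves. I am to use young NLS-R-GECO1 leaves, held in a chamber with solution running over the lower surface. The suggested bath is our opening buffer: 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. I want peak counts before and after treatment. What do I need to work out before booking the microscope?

My comparison rests on what the nuclei do before treatment, so the bath needs the most thought. Using one buffer throughout would be easiest. But in perfused Arabidopsis peels, guard cell nuclei show Ca²⁺ fluctuations in this very recipe with no ABA present, and those fluctuations depend on its 20 µM CaCl₂. Leaving it out largely quiets them without a chelator, and ABA is still followed by fluctuations.

That knowledge comes from peels, so for whole leaves I should treat bath calcium as a possible source of background. Such background would cost me both a steady reference and the right to attribute later peaks to ABA.

I will begin by opening stomata in the full recipe for 3 h under constant light. Since a whole leaf is a different preparation, my first session will compare matched leaves for 45 min with and without the 20 µM CaCl₂, with no hormone. I will follow with 100 mM CaCl₂, because silence means little unless the sensor can respond. Quiet nuclei in both baths would mean the full recipe is fine, whereas activity in both would mean I have another source to track down.

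For the main runs, I need an image every 10 s. The order will be 5 min of baseline, 45 min of 20 µM ABA and 5 min of 100 mM CaCl₂. Other leaves will get vehicle alone, to account for the change of solution. I will average each nucleus's baseline as F₀, calculate (F − F₀)/F₀ and count peaks per minute, since my two windows differ in length.

My working expectation is that the leaves without added calcium will be quieter. On that result, I will open every leaf in full buffer and move it into buffer without CaCl₂ for the baseline and treatment.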